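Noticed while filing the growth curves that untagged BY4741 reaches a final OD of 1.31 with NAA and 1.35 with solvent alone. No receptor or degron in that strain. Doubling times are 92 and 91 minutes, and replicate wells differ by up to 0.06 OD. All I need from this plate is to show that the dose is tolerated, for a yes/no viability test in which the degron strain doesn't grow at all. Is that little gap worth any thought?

No, that plate shows the dose is tolerated. The gap of 0.04 OD is about 3% and is smaller than the spread between your replicate wells, and doubling times of 92 and 91 minutes are effectively identical. Even if the difference were real, it could not explain a degron strain that doesn't grow at all.

There is no need to repeat it or lower the dose. File the curves with the NAA concentration, solvent percentage and number of wells, and carry on with the viability test. For the record, you could write: "NAA at this dose had no appreciable effect on growth of untagged BY4741 (doubling time 92 versus 91 minutes with solvent alone; final OD 1.31 versus 1.35)."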